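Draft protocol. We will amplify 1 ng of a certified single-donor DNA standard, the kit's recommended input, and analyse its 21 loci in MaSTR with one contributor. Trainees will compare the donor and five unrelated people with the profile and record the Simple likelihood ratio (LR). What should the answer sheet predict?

Comments. Allele dropout is the obvious worry, but is unlikely with a full nanogram of standard DNA.

The contributor number is also supplied by hand, and a mistaken input can distort everything fitted around it. With one contributor too many, MaSTR's Simple ("sub-source") LR can exceed 1 for strangers, probably by matching different components at different loci. Uncertain mixtures therefore need the Overall ("sub-sub-source") LR, which averages whole-profile LRs over positions. Switching requires a second position, however, and this model has only one. There is nothing to switch to or average over.

1. Run the analysis as drafted.
2. Record the Simple LR.
3. Predict a very large value for the donor, and values at or near zero for the others.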